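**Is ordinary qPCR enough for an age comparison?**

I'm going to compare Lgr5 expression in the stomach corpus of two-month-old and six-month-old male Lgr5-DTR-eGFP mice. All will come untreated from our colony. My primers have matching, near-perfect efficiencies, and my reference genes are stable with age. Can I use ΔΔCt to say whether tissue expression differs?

Yes. The concern with this line arises when Lgr5 mRNA is taken as proof of ablation after diphtheria toxin. In some labs, though not all, it stays level while chief cells disappear. Your animals are untreated and your question is about expression itself, so that concern does not apply.

Subtract the reference Ct from the Lgr5 Ct for each mouse, then subtract the younger group's mean ΔCt to obtain ΔΔCt. Run your statistics on the ΔCt values, with mice as replicates, and report fold changes as 2^(−ΔΔCt).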